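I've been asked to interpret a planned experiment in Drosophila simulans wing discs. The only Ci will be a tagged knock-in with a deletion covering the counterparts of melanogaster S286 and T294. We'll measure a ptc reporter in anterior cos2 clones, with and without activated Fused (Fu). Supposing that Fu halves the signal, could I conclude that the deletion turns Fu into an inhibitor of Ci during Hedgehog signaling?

I'd be crediting one alteration with an effect measured in the presence of two. When a target loses input sites and also a regulator, its behavior may belong only to that combination. Here the deletion removes Fu sites and the clones remove Cos2, so I could invent an inhibition that normal signaling never produces.

In melanogaster without Cos2, Fu strongly stimulates intact Ci, but fails to stimulate and often inhibits variants missing a cluster, even some that respond strongly with Cos2. The cause is unknown, and for simulans this is only a suspicion. I'd limit the claim to cos2 clones, confirm that wild-type Ci rises there, and test Fu in smo clones with and without Cos2. For normal signaling, I'd compare the variant's border with and without Fu kinase activity.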